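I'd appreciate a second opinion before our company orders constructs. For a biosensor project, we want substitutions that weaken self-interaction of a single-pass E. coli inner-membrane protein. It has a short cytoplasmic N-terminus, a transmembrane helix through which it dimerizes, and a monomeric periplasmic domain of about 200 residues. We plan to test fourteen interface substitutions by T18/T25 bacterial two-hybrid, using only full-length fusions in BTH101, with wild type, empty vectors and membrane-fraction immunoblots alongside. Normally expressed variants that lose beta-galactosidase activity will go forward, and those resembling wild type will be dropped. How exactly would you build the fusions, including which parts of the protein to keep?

Topology settles the first choice for me. T18 and T25 must meet in the cytoplasm to make cAMP, and this protein's C-terminus is periplasmic, so both fragments belong on the N-terminus. The transmembrane helix should still direct insertion with a soluble domain ahead of it.

Next I ask whether the periplasmic domain could hide a weakened interface. If it associated with itself, it could hold mutant helices together and useful variants would be dropped. But it is monomeric and the helix drives dimerization, so I have little reason to remove it, and truncation could alter insertion or stability.

What will the fusions do once they accumulate? Crowding in the membrane can produce some signal, and cAMP stimulates the lac promoters driving the fusions, so the readout may compress modest differences. That limits fine ranking, but the aim is to pick clearly weakened variants. The same feedback could lower the abundance of a true interaction mutant somewhat, although a variant that is normally expressed and inactive remains a convincing hit. Any native chromosomal protein could compete for partners, but I expect multicopy expression to make that minor, and the wild-type pair will show whether there is a usable signal. Degradation and failed membrane targeting are covered by the immunoblots.

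I am therefore fairly confident in ordering the full-length constructs. I would use pKT25 and pUT18C, each encoding the cyclase fragment, a short flexible glycine-serine linker, and then the entire protein from residue two to its native stop codon. Keep the cytoplasmic tail with its charged residues, the whole helix and the whole periplasmic domain, with no added signal peptide. Put each substitution into both plasmids so that mutant is tested against itself, giving thirty constructs including wild type, and run the screen in BTH101 with the controls already planned.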